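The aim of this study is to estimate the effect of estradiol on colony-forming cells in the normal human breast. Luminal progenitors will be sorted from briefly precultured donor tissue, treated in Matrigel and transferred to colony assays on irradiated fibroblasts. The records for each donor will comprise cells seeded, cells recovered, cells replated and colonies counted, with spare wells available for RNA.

The fibroblasts used for the readout are themselves a stimulus to progenitors. Inside a gel, they can lift the vehicle baseline nearly twofold and leave little visible hormone effect. The primary analysis will therefore use only dense, feeder-free gels, where progenitors should persist and estradiol may roughly double their frequency.

**Cultures.** After input frequency is assayed, 50,000 cells will be seeded per 50 µL of polymerized growth factor-reduced Matrigel in 96-well plates. Matrix and media will lack phenol red. Week one will use SF7 containing 100 µg/mL bovine pituitary extract. Week two will replace the extract with ethanol, 10 nM estradiol, 500 nM fulvestrant, or both drugs. Medium will be renewed every two to three days, an untested default. All gels will then be dissociated for identical colony assays on feeders.

**Outcomes.** Frequency equals colonies divided by epithelial cells plated. The primary outcome is each donor's estradiol-to-vehicle frequency ratio. Absolute expansion will be reported separately as (final frequency × cells recovered) / (input frequency × cells seeded).

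**Controls.** A vehicle frequency well above input will be flagged for possible masking. Fulvestrant should cancel the estradiol increase. Values below vehicle will prompt review of viability and the fulvestrant-only arm, because Matrigel may carry residual estrogen.

**Responsiveness.** Spare established gels will spend 48 hours in medium with 5% charcoal-stripped serum before 24 hours of estradiol or vehicle. PGR, GREB1, H19 and ESR1 will be interpreted jointly, with a further sample on treatment day seven if cells allow. Although PGR induction is typical, it varies by laboratory, and flat PGR and TFF1 alone will not justify exclusion.

**Limitations.** Support for this design is sparse, mixed across laboratories and partly confounded by density. We will test it by duplicating all treatments with 200,000 feeders per well and unchanged epithelial numbers. Conclusions will not extend to bipotent progenitors or tumor cells.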